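A psychologist would naturally assume that choosing the poorer of two options shows exploration. Yet after the rewards are swapped, the poorer option is usually the old favourite. Someone who merely has stubborn habits keeps choosing it, and is rated as more exploratory.

Dopamine transporter scans mislead through head size. Stretching a small head to a standard template leaves the target structure oversized. A fixed number of its brightest voxels then covers only the intense core, and binding reads high. Each measure collects a contribution it was never meant to count.

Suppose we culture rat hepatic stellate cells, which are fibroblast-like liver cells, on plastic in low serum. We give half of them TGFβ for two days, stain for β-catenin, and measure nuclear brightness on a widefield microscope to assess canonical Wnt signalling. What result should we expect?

Match the parts first.

| Score | Intended meaning | Extra contributor |
|---|---|---|
| Poorer choices | Exploration | Habit |
| Brightest voxels | Binding | Small head |
| Nuclear brightness | Wnt activation | Overall β-catenin |

If treatment adds protein everywhere, expect bright nuclei and an overestimate of signalling. For stellate cells this is only a suspicion.

The fact to remember is that TGFβ can raise β-catenin throughout intestinal fibroblasts, including its nuclear and "active" forms, without triggering canonical transcription. Other labs' results are mixed, so test your cells. Add a whole-cell stain, subtract secondary-only backgrounds, and divide each cell's nuclear mean by its cytoplasmic mean. In those fibroblasts, the ratio climbs with APC knockdown but can slip slightly with TGFβ, although both brighten nuclei. Include that knockdown as a control, try a perinuclear ring for the cytoplasm if spreading changes, and confirm with AXIN2 expression.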